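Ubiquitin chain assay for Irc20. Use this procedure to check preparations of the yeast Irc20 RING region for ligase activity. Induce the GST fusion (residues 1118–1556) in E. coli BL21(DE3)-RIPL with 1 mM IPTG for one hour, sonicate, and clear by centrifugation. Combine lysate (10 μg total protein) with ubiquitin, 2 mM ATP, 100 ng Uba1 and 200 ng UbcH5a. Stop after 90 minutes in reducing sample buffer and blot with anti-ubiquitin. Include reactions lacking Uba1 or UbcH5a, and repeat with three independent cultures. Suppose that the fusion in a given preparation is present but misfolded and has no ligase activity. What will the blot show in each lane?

Crude lysate adds bacterial proteins and GST, but to mimic Irc20 these would need to act as ubiquitin ligases. BL21 has no ubiquitin conjugation system, and GST has no such activity, so neither should supply chains. Reducing buffer also removes the ubiquitin thioesters on Uba1 and UbcH5a. Without a working E3, these two enzymes yield at most traces of diubiquitin or ubiquitinated E2.

The complete reaction will therefore show free ubiquitin at about 8.5 kDa, possibly with those faint bands, but no substantial ladder or high-molecular-weight smear. The lanes lacking Uba1 or UbcH5a will show essentially only free ubiquitin. Score that preparation as inactive.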